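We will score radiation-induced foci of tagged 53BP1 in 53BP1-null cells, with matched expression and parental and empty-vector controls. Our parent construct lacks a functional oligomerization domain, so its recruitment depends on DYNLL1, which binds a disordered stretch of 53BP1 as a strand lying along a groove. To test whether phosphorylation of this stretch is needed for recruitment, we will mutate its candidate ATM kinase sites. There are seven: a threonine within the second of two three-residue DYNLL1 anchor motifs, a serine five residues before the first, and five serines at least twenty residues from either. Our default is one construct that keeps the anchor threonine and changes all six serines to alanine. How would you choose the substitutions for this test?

Foci register the accumulation of 53BP1 at breaks, which in this construct requires DYNLL1 binding. Losing a necessary phosphate and damaging the binding surface would therefore look alike. Matched expression excludes differences in abundance, and the parental and empty-vector controls define the range of the assay, but none separates these two causes.

The anchor threonine packs into the groove, so replacing it with alanine could weaken binding regardless of phosphorylation. Keeping it is sensible, although normal foci would then leave this one site untested. The five distant serines are at least twenty residues from either anchor in a disordered chain, well beyond the reach of a bound strand, so alanine is a reasonable substitution there.

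The remaining serine is less clear. The three-residue anchor is only part of the contact, since the groove holds roughly eight to ten residues, extending mainly on the anchor's N-terminal side. A serine five residues upstream therefore lies at or just inside the end of the expected footprint. Its hydroxyl could make a hydrogen bond that alanine cannot. The second motif might compensate, but the two may act cooperatively, and without a functional oligomerization domain there is no backup for weakened binding. The six-alanine construct could thus lose foci and falsely suggest a need for phosphorylation. Simply leaving this serine intact, however, would omit a real candidate.

The substitutions should therefore be split. Make the main construct with only the five distant serines changed to alanine, and run the six-alanine version beside it, keeping the threonine in both. Normal foci in both would show that none of the six serines is required. Loss in the five-alanine construct would support a role for the distant sites. If the sixth substitution adds a defect, compare DYNLL1 binding to unphosphorylated wild-type and alanine peptides spanning both anchors. Weaker binding would leave that defect explicable without phosphorylation, whereas unchanged binding would favour a role for the phosphate.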